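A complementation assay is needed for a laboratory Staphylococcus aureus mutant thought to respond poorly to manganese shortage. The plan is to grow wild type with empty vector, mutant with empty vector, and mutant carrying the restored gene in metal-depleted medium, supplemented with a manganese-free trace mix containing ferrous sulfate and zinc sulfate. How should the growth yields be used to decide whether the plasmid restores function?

Call the yields W, M and C, respectively. The fraction restored is (C − M)/(W − M), so the assay requires W to exceed M. For the manganese-sensitive ΔrsaC mutant, 1 µM iron closes that gap. Whether iron substitutes for manganese or relieves a second shortage, the denominator vanishes, and yours may too. Therefore grow all three strains without manganese, iron and zinc, with each returned singly at 1 µM, and with your mix. Rescue by iron does not disqualify the gene, though manganese specificity needs separate confirmation. If iron narrows a gap that manganese closes, score complementation without iron.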